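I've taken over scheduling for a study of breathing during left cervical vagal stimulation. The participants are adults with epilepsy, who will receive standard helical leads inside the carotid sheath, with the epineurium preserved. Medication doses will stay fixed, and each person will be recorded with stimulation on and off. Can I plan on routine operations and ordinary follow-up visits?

Medication is the usual concern, but fixed doses and within-person comparisons take care of that.

I do recognise the practice of encircling a nerve on the strength of its outward appearance. If a second nerve runs with it, both can be stimulated. That happens in rhesus macaques, whose sympathetic trunk can adjoin or fuse with the vagus. There, capture can reverse the cardiac response, so the trunk must be separated and placement checked with 30-second trains.

For that to happen, the trunk has to be where the coils go. Our participants are human, and their trunk normally lies behind the carotid sheath, apart from the vagus. This is the anatomy for which the operation was designed, and preserving the epineurium protects the nerve.

I'll request routine operating slots with the usual lead test, add no time for separating nerves, and arrange the breathing recordings around ordinary postoperative programming visits.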